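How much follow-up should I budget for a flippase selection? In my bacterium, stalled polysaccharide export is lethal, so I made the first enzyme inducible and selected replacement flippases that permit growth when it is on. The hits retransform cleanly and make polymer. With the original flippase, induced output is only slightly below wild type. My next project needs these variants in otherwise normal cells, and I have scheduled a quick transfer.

Budget for retesting every hit and possibly losing most. Your slight shortfall was measured with a good flippase, so it says little about what a barely adequate one faces under native pathway expression. No dependable conversion factor exists.

Restore native control of the first enzyme and add an inducible backup of the original flippase. Keep the backup on while installing each variant at the normal flippase locus. Then plate dilutions with it on and off, comparing colony number and size. Carry forward only variants that grow without induction and still produce polymer after backup deletion.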